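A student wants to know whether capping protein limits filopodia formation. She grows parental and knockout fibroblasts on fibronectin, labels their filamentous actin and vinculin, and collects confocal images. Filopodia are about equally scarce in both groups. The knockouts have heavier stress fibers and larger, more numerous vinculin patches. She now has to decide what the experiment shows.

**1. Why is it too early to report no effect on filopodia?**

She has tested only a strongly adhesive surface. Knockout fibroblasts that lack extra filopodia on fibronectin can make plenty where adhesion is weak, and her heavy fibers and enlarged adhesions point toward such masking. Spreading may tighten the membrane until it resists protrusion, although that explanation remains untested.

**2. What experiment should come next?**

Above all, she should vary adhesiveness. She should seed parental cells and at least two independent clones sparsely on uncoated glass and on poly-L-lysine, with fibronectin for comparison. Serum must match throughout, since adsorbed proteins make glass more adhesive. Once every line has attached and parental spreading is stable, she should fix gently, stain with phalloidin, and measure filopodia number and length in projected stacks.

**3. How should she interpret the new counts?**

She should calculate knockout minus parental separately for each substrate, because normal cells respond to coatings too. A larger gap on the weakly adhesive surfaces supports masking, provided time-lapse imaging shows that the projections grow outward. Each conclusion should specify its surface.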